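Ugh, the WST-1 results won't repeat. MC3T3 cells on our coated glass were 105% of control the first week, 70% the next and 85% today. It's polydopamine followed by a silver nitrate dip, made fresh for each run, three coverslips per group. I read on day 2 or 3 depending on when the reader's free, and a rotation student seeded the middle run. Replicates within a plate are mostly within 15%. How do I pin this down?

My best bet is that the silver dose varies between preparations, with seeding and read day adding to the spread. Silver has a steep toxicity curve, so small changes can take you from harmless to 70%. With three coverslips and 15% scatter, though, 85% may not really differ from either of the other runs.

1. Silver loading depends on both coating steps. Fix the dopamine concentration, time and agitation, check the Tris is at pH 8.5, and use fresh silver nitrate for a timed dip in the dark. Standardise the water rinses and drying, then presoak overnight in medium, unless early release is what you're studying.
2. Seeding may explain the middle run, since sparse cells tolerate silver less well. Have one person seed about 10,000 cells/cm², remixing often, and keep the medium volume and serum lot constant.
3. Read day matters because controls can plateau while slower cells catch up. A substantial polydopamine coating can also slow division by itself, so cells may fall behind bare glass over days 1 to 3 without dying. This varies between labs, so check it on your coating. Always use 48 hours and a fixed WST-1 incubation. If the reader is busy, another plate reader is better than another day.
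4. Background can distort the ratio. Move coverslips to fresh wells before adding reagent, read 100 µl of supernatant in a clean plate at 450 nm with a reference near 650 nm, and subtract cell-free blanks for each surface.

To separate these, make three independent coating batches and test them together from one cell suspension, with four coverslips each plus bare glass and polydopamine alone. Seed duplicate plates for days 2 and 3, and count stained nuclei after the assay. Differences between batches implicate the coating, while a shift between days implicates timing. If neither appears, seeding is the likely culprit, and if counts disagree with WST-1, trust the counts for cell number. If polydopamine alone lowers the counts, judge the silver's effect against that group.

Save the spent medium too. If batches differ, ICP-MS will show whether silver release tracks the toxicity. If it does, shorten the dip or lower the concentration to get away from the threshold.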